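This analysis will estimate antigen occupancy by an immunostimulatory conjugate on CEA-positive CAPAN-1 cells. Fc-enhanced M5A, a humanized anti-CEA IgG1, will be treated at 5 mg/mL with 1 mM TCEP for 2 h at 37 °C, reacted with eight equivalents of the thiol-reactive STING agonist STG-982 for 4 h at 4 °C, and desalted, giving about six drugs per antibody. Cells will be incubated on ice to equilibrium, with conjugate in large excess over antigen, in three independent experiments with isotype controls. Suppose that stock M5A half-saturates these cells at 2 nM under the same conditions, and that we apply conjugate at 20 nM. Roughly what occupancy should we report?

With conjugate in excess and binding at equilibrium, occupancy is approximately the concentration divided by the sum of that concentration and the half-saturation value. Borrowing the stock antibody's 2 nM gives 20/22, or 91%, so the question is whether conjugation leaves that value intact.

Reduction and drug loading could weaken binding, but TCEP under these conditions opens mainly the exposed interchain disulfides. The buried bonds that stabilise the variable domains generally survive, and noncovalent contacts keep the chains together. Your six drugs will therefore sit at the hinge and the ends of the Fab constant domains, well away from the CEA-binding loops. Half-saturation would have to rise to 5 nM to bring occupancy down to 80%, and to 20 nM to bring it to 50%. I would expect a shift of less than roughly twofold, which leaves you above 83%.

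If you confirm this by staining, the signal will report cell-associated antibody, whether or not it is bound to CEA. A hydrophobic payload could add nonspecific sticking, and a secondary antibody might recognise the conjugate slightly differently. Neither should matter much at 20 nM on ice, where uptake is suppressed, and epithelial CAPAN-1 cells are not expected to carry Fc receptors that would capture the enhanced Fc. If CEA binding had been lost altogether, you would see staining near the isotype level, or a weak signal that neither saturates nor yields to excess unlabelled M5A. Expressing the signal against the conjugate's own plateau removes any difference in detection.

I would report roughly 90% occupancy of accessible CEA at 20 nM, described as an estimate for equilibrium on ice that is calculated from the parent antibody's half-saturation value.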